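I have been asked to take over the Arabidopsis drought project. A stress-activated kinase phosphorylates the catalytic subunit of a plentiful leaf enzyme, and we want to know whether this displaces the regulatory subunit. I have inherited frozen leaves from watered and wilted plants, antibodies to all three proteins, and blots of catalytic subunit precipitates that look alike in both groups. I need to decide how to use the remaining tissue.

A subunit precipitate reports the average of every complex containing that subunit. If the kinase holds one enzyme in a hundred and half of those shed their partner, the average drops by an invisible half percent. So I will precipitate the kinase itself from milligrams of extract, alongside an IgG control, and probe for all three proteins. For watered and wilted leaves, I will divide regulatory by catalytic signal, then catalytic by kinase signal. If wilting lowers only the first ratio, the enzyme attached to the kinase has a different composition.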